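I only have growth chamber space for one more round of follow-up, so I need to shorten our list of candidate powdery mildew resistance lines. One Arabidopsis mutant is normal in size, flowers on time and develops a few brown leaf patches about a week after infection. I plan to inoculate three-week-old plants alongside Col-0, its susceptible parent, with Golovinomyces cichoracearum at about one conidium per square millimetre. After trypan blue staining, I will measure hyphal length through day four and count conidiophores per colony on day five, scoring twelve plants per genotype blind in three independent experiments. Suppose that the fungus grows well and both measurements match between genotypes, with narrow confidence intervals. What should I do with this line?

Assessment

Normal size and flowering time make it unlikely that a developmental difference would distort the comparison at three weeks. Good fungal growth excludes a failed inoculation, and blind scoring across three experiments with narrow intervals leaves little room for a missed early effect. Trypan blue stains dead plant cells as well as fungus, but hyphae and conidiophores have distinctive shapes, so the counts should hold.

The schedule is more limiting. Measurements stop on day five, when conidiophore production is just getting under way, whereas the patches appear around day seven. Powdery mildew feeds only on living cells. If the patches reflect infection-triggered cell death, colonies could grow normally for five days and then lose their food supply, producing far fewer spores. Matching early measurements would be expected both from that kind of resistance and from browning that gives no protection.

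The sparse inoculum separates colonies for measurement, but it also sets how strongly the plant is provoked. At one conidium per square millimetre, only a small fraction of epidermal cells are attacked initially. A defence that depends on signals such as salicylic acid accumulating across the tissue may stay below its threshold, yet switch on when many neighbouring cells are infected. Simply watching the same sparse colonies for longer could therefore still miss it. The mutant's healthy growth fits a defence that remains off until sufficiently triggered, although it does not prove one.

The line should stay on the list, because this result would exclude only early resistance under light infection. The risk of discarding a resistant plant is substantial, though resistance itself remains unproven. Use the remaining round to compare it with Col-0 under a heavy, even inoculum, and score spore production per unit leaf area at about eight to ten days, after the patches have formed. If the mutant supports as much sporulation as its parent under those conditions, it can be dropped with reasonable confidence.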